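Detergent extraction is meant to lift a protein out of its membrane in a fit state for imaging. A recipe developed for rodent P2X7 receptors, however, can leave the human receptor's inner domains missing from the reconstruction. The human protein needs about twice the sterol additive, possibly to stiffen the detergent around its anchor.

Something similar happens when Candida yeasts are tested for damage to human cells. In serum-free DMEM, a medium chosen for the host, most vaginal isolates form few invasive filaments and look harmless, although the reference strain performs well. In both cases, conditions that satisfy the familiar sample make another look defective.

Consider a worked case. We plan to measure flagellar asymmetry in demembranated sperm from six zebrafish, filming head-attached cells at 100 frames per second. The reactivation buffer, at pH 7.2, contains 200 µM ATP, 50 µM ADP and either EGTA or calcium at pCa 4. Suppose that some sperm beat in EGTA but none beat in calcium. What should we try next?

Again, two kinds of sample share a recipe that only one is known to tolerate. If their working ranges differ, the second can fail while being perfectly capable. The EGTA sample offers the same false comfort as the rodent receptor or the reference yeast, and we risk concluding that calcium alone arrests flagella.

The analogy cannot say which ingredient to change, and copying the receptor's remedy of adding more would mislead. In zebrafish, extra ATP quickens the beat but reactivates fewer sperm, and at pCa 4, 150–200 µM can stop them all. The mechanism is unknown, and the cutoff rests on limited evidence.

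Lower ATP to 50 µM first, keeping 50 µM ADP to reduce variation in frequency. Then test 50, 100, 150 and 200 µM in both solutions, scoring the fraction beating separately from speed. Adopt for all samples the concentration that gives the most steadily beating cells in calcium.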